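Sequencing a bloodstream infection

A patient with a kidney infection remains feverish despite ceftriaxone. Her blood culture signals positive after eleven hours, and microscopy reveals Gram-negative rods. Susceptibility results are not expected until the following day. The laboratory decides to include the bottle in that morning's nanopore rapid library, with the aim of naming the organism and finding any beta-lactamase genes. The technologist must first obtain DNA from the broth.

The broth should be extracted without pretreatment, using an inhibitor-removal kit such as BiOstic Bacteremia. Extracts with an A260/230 below 2.2 are cleaned with 1.8× AMPure XP beads and withheld if they remain impure. Human reads are removed after sequencing.

Depleting the patient's cells beforehand achieves little, because culture has already enriched the organism. Human DNA typically makes up only a third or so of the bases, which caps the improvement near 1.6-fold. Depletion can also produce DNA that rapidly inactivates nanopores, probably through contaminant carryover, although that cause is unproven.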